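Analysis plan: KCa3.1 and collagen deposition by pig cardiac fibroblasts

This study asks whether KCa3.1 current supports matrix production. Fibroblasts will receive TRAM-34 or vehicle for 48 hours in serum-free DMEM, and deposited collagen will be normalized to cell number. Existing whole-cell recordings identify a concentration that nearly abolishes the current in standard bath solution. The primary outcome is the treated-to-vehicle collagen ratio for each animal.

Dose selection. Collagen results will be interpreted against block measured in DMEM. The bath solution value is insufficient because medium, including serum-free medium, can weaken a blocker within minutes. Support for this effect is limited and supplies no general correction factor, so we will measure it directly.

Concentrations spanning one to several tens of times the recording dose will be tested on clamped KCa3.1-expressing cells in three forms: fresh in saline, after 15 minutes in DMEM at 37°C, and after 48 hours with fibroblasts. Matched drug-free solutions will provide controls. Block will equal 100 × (1 − drug current / control current). The collagen series will extend to a dose retaining strong block at 48 hours, with no increase if the original dose qualifies.

Specificity. Any increase will trigger testing of a second blocker, an unrelated secreted protein, and KCa3.1-deficient cells retaining related channels, up to the highest dose.

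Decision rule. Specific inhibition that follows measured block will support a role. Unchanged collagen will count against one only where strong block was verified, and will otherwise be reported as inconclusive.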